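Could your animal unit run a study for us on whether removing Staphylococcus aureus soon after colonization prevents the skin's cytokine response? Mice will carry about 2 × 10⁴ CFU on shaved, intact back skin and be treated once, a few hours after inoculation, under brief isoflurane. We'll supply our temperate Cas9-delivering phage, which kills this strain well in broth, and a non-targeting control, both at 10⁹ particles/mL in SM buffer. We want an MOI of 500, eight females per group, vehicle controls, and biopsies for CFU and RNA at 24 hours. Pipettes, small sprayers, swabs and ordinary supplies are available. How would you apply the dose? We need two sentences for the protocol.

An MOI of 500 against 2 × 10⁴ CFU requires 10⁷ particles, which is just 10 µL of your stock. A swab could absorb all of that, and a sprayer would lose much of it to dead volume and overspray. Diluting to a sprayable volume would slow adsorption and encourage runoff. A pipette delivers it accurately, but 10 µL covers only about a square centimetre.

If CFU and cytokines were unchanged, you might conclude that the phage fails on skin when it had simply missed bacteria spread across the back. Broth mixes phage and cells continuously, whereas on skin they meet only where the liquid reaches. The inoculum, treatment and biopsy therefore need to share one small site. Unchanged counts could also mean that the phage arrived but its payload never acted. Cas9 and its guide have to be made by the infected bacterium. Broth keeps that cell hydrated throughout, whereas 10 µL spread on warm skin is gone in minutes. Whether this stops the killing is something only a test can decide. The limited experimental evidence is that a dose like yours can do no better than control phage in liquid, while working in hydrogel, possibly because the cells stay moist enough to express it. A few mice given each phage in each vehicle would reveal that difference for your strain. We would use gel, treating the volume below as a starting point.

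For the protocol, we would write: “Mix 10 µL of phage (10⁷ particles) or SM buffer into 40 µL of sterile, preservative-free hydrogel checked for phage compatibility, and spread it under isoflurane over the marked 1 cm² inoculation and biopsy site. Keep the site moist for at least as many hours as killing takes in broth, using a non-absorbent cover in every group if needed.”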